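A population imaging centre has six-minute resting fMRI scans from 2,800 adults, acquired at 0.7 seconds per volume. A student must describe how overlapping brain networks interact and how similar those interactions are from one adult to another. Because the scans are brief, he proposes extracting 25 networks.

**1. Will estimating fewer connections give better agreement between adults?**

Probably not. One time course can miss half or more of a broad network's variance, and blending its distinct signals can produce false edges that differ by person. At 100–150 modes, stochastic PROFUMO (sPROFUMO) represents both the broad networks and their subcomponents. With a cohort this large, he should expect sparser matrices and severalfold higher agreement despite the brief scans.

**2. What should he run?**

He should run sPROFUMO at 25, 100 and 150 modes, with uniform smoothing to about 5 mm FWHM and no subject-level SVD reduction. For each fit, he should calculate partial correlations with a Tikhonov parameter of 0.01, transform them by z = atanh(r), and correlate the upper triangles between adults.

**3. What could mislead him?**

The extra modes may be empty or artefactual, so he must count usable ones at group and subject level before comparing fits. Classic PROFUMO sometimes retains only about 40, and upgrading may not be enough. The group prior might also inflate agreement, so he should repeat the comparison with time courses regressed without it.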